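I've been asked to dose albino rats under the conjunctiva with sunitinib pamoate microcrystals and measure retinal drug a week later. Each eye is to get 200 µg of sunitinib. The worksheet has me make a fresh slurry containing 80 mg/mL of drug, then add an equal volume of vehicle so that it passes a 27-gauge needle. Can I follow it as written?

The dilution makes me pause, because spreading this dose through 100 µL in a rat leaves roughly a twentieth of the one-week retinal level that 5 µL gives. Does my worksheet produce a large bleb? Halving 80 mg/mL gives 40 µg/µL, so 200 µg occupies just 5 µL. The added vehicle gets the crystals through the needle and still leaves me at the volume I would have chosen. I have nothing to change. I'll mix immediately before dosing, dilute as written, and inject.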